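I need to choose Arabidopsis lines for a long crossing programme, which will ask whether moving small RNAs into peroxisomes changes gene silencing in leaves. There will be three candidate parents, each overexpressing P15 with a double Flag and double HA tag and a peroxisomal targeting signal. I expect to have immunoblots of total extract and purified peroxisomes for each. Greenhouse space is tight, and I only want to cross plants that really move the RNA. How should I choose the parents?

Picking parents by their peroxisomal bands could make me discard the very plants I need, or rebuild a construct that already works. This fusion can be abundant in total extract and deliver small RNAs to peroxisomes while being barely detectable there. Switching to an antibody against P15 won't necessarily help. Perhaps only a small share enters, or perhaps the tag encourages degradation or export, but I can choose parents without knowing which.

My crosses depend on RNA delivery, so that is what I must test.

1. I need a line expressing the same fusion without the targeting signal. Otherwise I couldn't tell delivery from RNA that merely comes along during purification. Ordinary total extract blots will confirm expression in all the lines.
2. I'll give the plants 16–20 hours of darkness, harvest 20 g of unfrozen rosettes per sample, and purify candidate and control peroxisomes in parallel.
3. I'll check that the preparations hold similar amounts of hydroxypyruvate reductase, so that poor organelle recovery can't explain a difference.
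4. I'll confirm that a known cargo is present in total RNA from both candidate and control, then probe their peroxisomal fractions for it. This is the comparison that matters most. Cargo found there only with the signal shows targeting-dependent delivery.
5. I'll use a loading series to set the amount for the fusion blot, loading more than for the marker. Even then I may see very little.
6. If I later need a stronger band, I'll compare tagged and untagged P15 with the same signal, loading and antibody. Should the untagged band be stronger, removing the tag is the first thing I'll try.

A candidate with neither detectable protein nor cargo has unproven import and stays out of the crosses. I'll cross those whose cargo arrives only with the signal, even if their bands are faint.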